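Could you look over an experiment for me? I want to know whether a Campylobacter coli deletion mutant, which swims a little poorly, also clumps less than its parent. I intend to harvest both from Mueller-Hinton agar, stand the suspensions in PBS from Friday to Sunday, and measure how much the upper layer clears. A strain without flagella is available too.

A weekend in PBS could make a mild defect look normal. In C. jejuni, the partly impaired cjridA mutant reproducibly settles less than its parent at 24 hours in Mueller-Hinton (MH) broth with 0.002% Tween-20. Informal observations suggest that PBS, plain MH or a 48-hour wait hides that difference. Nobody can promise the same for C. coli, so make the Tween-20 condition your starting choice and test it.

Divide all three strains among PBS, plain MH and MH with Tween-20, using 5 mL at OD600 1.0 per glass tube. Prepare separate tubes for about 2, 6, 24 and 48 hours, since an early gap could close. Remove and read the top 1 mL at the start, leave the rest undisturbed in room-temperature air, and read the top 1 mL again when due. Calculate the percentage drop. The parent should clear and the aflagellate strain should stay cloudy.

If a plain medium separates mutant from parent, keep it at its best time. If only Tween-20 does, use that and confirm by complementation. If nothing does, rely on motility and microscopy.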